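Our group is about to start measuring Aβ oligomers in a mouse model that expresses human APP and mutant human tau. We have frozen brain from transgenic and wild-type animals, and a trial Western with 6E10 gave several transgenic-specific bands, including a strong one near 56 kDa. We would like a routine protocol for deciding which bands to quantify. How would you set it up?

Include brain from a mouse with human tau but no human APP before you count the 56 kDa band. Such lysate can give a 6E10 band of nearly the same size, which wild-type tissue would never reveal. Cross-reaction with tau is suspected, but the evidence is sparse, so test your own material.

1. Match this control for age, region and extraction, and ideally for tau isoform, mutation and expression.
2. Run it with your samples, an APP-only transgenic, matched wild-type and synthetic Aβ.
3. Use a secondary-only replicate to check for IgG heavy chain.
4. Use a total human tau replicate to compare migration. Trust a blank control only if its tau level equals or exceeds yours.
5. If the control is positive, set your matching band aside until it is identified. Avoid subtraction, because lines differ in tau content.
6. Follow up with tau and mock immunodepletions and Aβ40 or Aβ42 end-specific antibodies.

Before quantifying the other bands, rule out APP fragments, particularly C99 near 12 kDa.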